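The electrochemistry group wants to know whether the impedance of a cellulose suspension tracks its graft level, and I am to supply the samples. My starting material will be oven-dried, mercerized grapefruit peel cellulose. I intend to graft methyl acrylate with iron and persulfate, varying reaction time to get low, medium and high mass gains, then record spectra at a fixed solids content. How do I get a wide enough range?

The top of the range depends on what I do the day before. Straight from the oven, citrus cellulose puts on about 2% even in a full reaction. My samples would crowd near zero, and a flat impedance plot would tell me nothing. With a 24 h stirred water soak, the gain exceeds 80%.

Every 0.5 g portion therefore gets its day at room temperature in 100 mL of water. I'll add equimolar iron and persulfate to that suspension at 40 °C, starting at a few millimolar each because I have no firm dose. After 10–15 min I'll slowly add distilled monomer to 0.24 mol/L and heat to 55 °C under a condenser. Run like this, the reaction gains nothing from nitrogen or reduced iron.

An hour gives roughly a tenth or less in added mass, so I'll look for middle levels between 60 and 120 min. Each product needs thorough water washing, since leftover salts conduct, and 72 h of acetone extraction before dry weighing. I'll soak the whole series and plot impedance against each sample's measured gain.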